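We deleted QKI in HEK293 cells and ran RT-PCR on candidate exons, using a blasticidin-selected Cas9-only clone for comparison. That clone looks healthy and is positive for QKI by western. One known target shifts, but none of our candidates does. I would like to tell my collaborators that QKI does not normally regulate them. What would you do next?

Selected control clones can contain far less protein than their parent while still testing positive, so your comparison may expose only the most sensitive exons. How often this happens is unknown, so check yours. Blot several controls beside a dilution series of parental lysate, with a loading marker. Repeat the RT-PCR on the knockout, parental cells and controls with near-parental QKI. Until then, tell your collaborators that the candidates did not differ between these clones, and that regulation at normal QKI levels remains possible.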